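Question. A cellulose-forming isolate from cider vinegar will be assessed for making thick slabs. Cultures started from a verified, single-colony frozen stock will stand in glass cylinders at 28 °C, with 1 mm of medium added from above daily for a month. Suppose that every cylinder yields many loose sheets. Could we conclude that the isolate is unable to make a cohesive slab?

Model answer. A mixed inoculum might be blamed for uneven growth, but the stock is verified and clonal.

More telling is that liquid is added over a layer supported only by flotation. As such a layer grows heavier it is easily flooded, and surface-dwelling cells then found a new one above it. Komagataeibacter xylinus behaves this way on the same feed, although it can make good slabs. The isolate may be doing likewise, so a useful strain could be wrongly discarded.

Before judging it, repeat the culture with the first pellicle rooted in stainless mesh, fixed at the starting meniscus, and feed only after that pellicle forms. Use openings near 1 mm, which K. xylinus grows into yet peels from. It fails to attach at 0.2 mm and leaves more behind at 2 mm. Since the isolate's best size is unknown, bracket that value and keep a mesh-free control. If submersion is responsible, firmly attached cultures should stay in one piece while the control separates.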